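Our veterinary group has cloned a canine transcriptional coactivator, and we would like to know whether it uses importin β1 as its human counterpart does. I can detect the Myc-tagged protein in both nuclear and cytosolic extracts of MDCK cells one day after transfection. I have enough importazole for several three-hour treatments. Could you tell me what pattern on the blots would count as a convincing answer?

People usually look for nuclear loss with cytosolic gain, but that assumes the total stays fixed. Importazole can reduce a transfected protein's abundance in three hours, thinning even the cytosolic band while import is inhibited.

Give drug and vehicle to cells expressing a non-nuclear Myc-tagged protein from your promoter, too. Its cytosolic decrease sets the benchmark. A convincing result is a reproducibly larger percentage loss of nuclear coactivator, without a similar fall in the control's nuclear background.

Experience differs across labs, so blot total lysates from all four conditions. Your dog cells may show no decline, or the two proteins may diverge.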